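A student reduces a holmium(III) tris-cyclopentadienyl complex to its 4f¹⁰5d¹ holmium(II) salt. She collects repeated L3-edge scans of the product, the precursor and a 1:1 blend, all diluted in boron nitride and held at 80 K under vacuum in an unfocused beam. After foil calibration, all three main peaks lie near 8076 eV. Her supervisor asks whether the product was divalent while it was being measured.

A hasty report would declare the product oxidized because the peaks nearly coincide, and might discard a perfectly good sample.

Question 1. Why would intact holmium(II) look so much like holmium(III)?

Answer. Its extra electron occupies a diffuse 5d orbital that barely perturbs the 2p core. The peak falls by only about 0.5 eV, whereas an extra 4f electron would lower it by 7–8 eV.

Question 2. What should she calculate to tell them apart?

Answer. She should compute d²μ/dE² for each normalized spectrum with the same grid and smoothing, using the lightest smoothing that makes the precursor's faint rising-edge shoulder reproducible. That shoulder gives a minimum near 8073 eV, separate from the main peak's own minimum, and it disappears on reduction.

Question 3. What would justify answering yes?

Answer. The minimum must be absent from the product's early and late scans, yet visible in the precursor and, more weakly, in the blend at comparable noise. She can then report predominantly divalent holmium. The detection limit is not established, so quoting purity would require a mixture series.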